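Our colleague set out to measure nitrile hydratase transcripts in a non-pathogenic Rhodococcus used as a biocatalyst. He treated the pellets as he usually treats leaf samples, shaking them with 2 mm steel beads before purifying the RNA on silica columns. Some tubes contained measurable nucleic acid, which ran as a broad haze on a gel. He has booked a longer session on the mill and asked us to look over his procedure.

Cancel the milling session. The haze suggests degraded RNA, probably sheared by the beads, and further beating is unlikely to help. Rhodococcus has a mycolic acid coat, yet concentrated lysozyme lyses it dependably. Take about 10 mg of fresh wet cells, remove the liquid and suspend them in 100 µL of lysozyme at 40 mg/mL. Hold them at 37 °C for an hour with no detergent, then add the kit's lysis buffer. Keep the silica columns, because switching to TRIzol usually spoils the outcome. Confirm distinct ribosomal bands before making cDNA.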